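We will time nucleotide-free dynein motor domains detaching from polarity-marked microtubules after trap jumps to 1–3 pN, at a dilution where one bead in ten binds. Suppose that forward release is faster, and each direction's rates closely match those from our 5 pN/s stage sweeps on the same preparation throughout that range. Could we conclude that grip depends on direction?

Multiple motors are the customary objection, but with so few beads binding, nearly all attachments should be single.

A subtler issue is that force arrives suddenly, which can leave a bond behaving differently from one loaded gently. In dynein's isolated stalk and binding domain, jumps produce a forward bias absent from slow pulls, perhaps through the loading spike. For that to explain your asymmetry, the rates would have to differ between fast and slow loading. In the outcome you describe, they agree in both directions on the same material.

The conclusion would therefore stand. Analyse the plateau lifetimes as usual, and report direction-dependent release over 1–3 pN.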